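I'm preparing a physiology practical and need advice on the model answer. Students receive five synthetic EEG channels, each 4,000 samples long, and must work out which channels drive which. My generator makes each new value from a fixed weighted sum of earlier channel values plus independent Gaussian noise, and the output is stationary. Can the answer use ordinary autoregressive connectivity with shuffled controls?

Yes, it can. Widespread false links that survive shuffling are a concern when some couplings are nonlinear. Fixed weighted sums plus noise make your system linear and stochastic, so no nonlinear cross-check is needed.

Have students fit a multivariate autoregressive model, select its order by the Bayesian information criterion, and compute partial directed coherence. They should test every link against at least 100 phase-randomised surrogates. Published performance varies from lab to lab, so compare the recovered arrows with your generator's weights before handing out the exercise.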